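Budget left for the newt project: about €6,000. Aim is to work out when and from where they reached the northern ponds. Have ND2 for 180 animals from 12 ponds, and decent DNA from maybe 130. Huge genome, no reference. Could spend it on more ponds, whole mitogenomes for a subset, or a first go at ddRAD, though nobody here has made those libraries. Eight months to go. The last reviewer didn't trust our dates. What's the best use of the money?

I'd spend most of it on outsourced ddRAD. Many independent loci give you the best chance of identifying the source and defending a date. Mitogenomes are still the same single locus as ND2, and learning library preparation on a huge genome could swallow your eight months.

Subject to quotes, I'd divide it like this:

- Put about €800 into a pilot of 8 to 12 samples with a provider experienced in salamanders. Ask for rare-cutting enzymes and narrow size selection to keep depth near 20×.
- Spend about €4,200 on roughly 90 animals, seven or eight per pond, including several replicates.
- Keep €1,000 for repeats and any unsampled candidate source areas, since you can only identify sources you have sampled.

Aim to have data by month four. Assemble de novo in Stacks or ipyrad, remove loci with excessive depth or heterozygosity as likely paralogues, and compare colonisation scenarios in fastsimcoal2 or DIYABC.

Dates will still depend on mutation rate and generation time, so report them across plausible values of both. If the reviewer objected to a borrowed clock rate, that matters as much as new data.

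If the pilot fails or delivery would exceed five months, switch to ND2 from more southern ponds plus published microsatellites, if your species has them, and present the dates as broad ranges.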